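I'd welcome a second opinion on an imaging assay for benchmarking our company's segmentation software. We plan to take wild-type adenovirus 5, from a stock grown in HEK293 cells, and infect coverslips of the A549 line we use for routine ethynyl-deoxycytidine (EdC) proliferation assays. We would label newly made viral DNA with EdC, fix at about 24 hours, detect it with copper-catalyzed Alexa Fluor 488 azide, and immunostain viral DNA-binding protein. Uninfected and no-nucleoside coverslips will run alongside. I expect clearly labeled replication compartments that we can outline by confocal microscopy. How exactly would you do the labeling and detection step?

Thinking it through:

EdC labeling depends on cells taking up the nucleoside and converting it into a usable triphosphate. Adenovirus relies on host enzymes for that, and this A549 line already labels routinely. Some EdC may enter DNA as EdU after deamination, but either clicks equally well. Growing the stock in HEK293 cells raises no concern about regaining E1, since the virus is already wild type.

Host replication could confuse the outlines, but it declines as infection advances, and DNA-binding protein identifies the viral compartments. A short pulse limits analog toxicity and favors DNA that has not yet been packaged. Copper can damage fluorescent proteins, but none are used. I therefore expect clear labeling with good confidence and would go ahead with a standard protocol.

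I would infect subconfluent coverslips at about 5 to 10 infectious units per cell, then add 10 µM EdC in warm medium from 23 to 24 hours. After a PBS rinse, I would fix in 4% formaldehyde for 15 minutes, wash, permeabilize in 0.5% Triton X-100 for 15 minutes, and wash with 3% BSA in PBS.

For detection, I would freshly mix 5 µM Alexa Fluor 488 azide, 1 mM copper sulfate and 10 mM sodium ascorbate in PBS, adding the ascorbate last. Coverslips get 30 minutes in this at room temperature in the dark, followed by three washes. I would then block for 30 minutes, apply the DNA-binding protein antibody for an hour, wash, and add an Alexa Fluor 647 secondary for 45 minutes before washing, staining with DAPI and mounting.

Finally, I would collect sequential, unsaturated confocal stacks, setting background from the infected no-nucleoside coverslips, and outline the EdC signal that overlaps or borders DNA-binding protein.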